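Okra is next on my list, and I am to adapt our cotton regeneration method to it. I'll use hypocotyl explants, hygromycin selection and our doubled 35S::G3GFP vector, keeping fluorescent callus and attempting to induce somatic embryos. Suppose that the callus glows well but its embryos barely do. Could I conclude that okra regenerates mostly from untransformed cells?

That inference treats the marker as equally visible before and after differentiation. Yet a cell can keep a gene and show less of its signal on taking a new identity, so darkness at a later stage is ambiguous until the marker has been validated there.

Here I would have validated it only in callus. If it dims in embryos, I'd underestimate transformation and perhaps tighten selection for no reason.

Cotton gives me grounds for suspicion. There G3GFP becomes pale in somatic embryos, while sfGFP and Clover, similarly bright in callus, remain strong at four months under the same doubled 35S promoter. With no known mechanism, I can't assume that okra follows suit, and G3GFP does work in some other crops.

So I couldn't draw that conclusion yet. I'll regenerate several independent sfGFP lines alongside, in the same vector, and compare callus and stage-matched embryos at fixed settings with empty-vector background removed. Dim embryos will get PCR and a western blot. Absence of the transgene would support escapes. PCR-positive embryos, with G3GFP falling behind sfGFP across lines, would tell me to replace the variant.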